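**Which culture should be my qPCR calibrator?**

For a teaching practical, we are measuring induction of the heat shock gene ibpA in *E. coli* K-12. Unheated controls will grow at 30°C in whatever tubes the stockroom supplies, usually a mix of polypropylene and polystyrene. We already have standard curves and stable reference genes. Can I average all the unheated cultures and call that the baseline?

**Best answer:** Grow your calibrator and its starter in glass, then test the plastics against it. Some plastic tubes raise *Rhodococcus equi* vapA transcript dozens of times over despite a repressing temperature. That is not established for ibpA, but averaging in any raised controls would understate your induction.

Grow several tubes from each lot alongside glass at 30°C, matching volume, shaking and harvest phase. Use only lots whose normalized ibpA level matches glass within replicate variation. Repeat this for every new lot, because even an identical product can behave differently.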